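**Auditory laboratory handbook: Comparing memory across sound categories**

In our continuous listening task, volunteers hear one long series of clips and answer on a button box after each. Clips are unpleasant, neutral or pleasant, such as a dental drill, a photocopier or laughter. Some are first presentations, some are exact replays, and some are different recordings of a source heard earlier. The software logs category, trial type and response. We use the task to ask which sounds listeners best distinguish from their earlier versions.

1. **Provide three buttons, labeled "old," "similar" and "new."** This matters most. With only old and new, a listener who notices that the laugh has changed gives the same answer as one who never recalls the earlier laugh. Counting both as correct rewards retrieval failure.

2. **Use a fixed script.** Define the buttons as an identical recording, one resembling an earlier recording, and a completely new sound. Differing interpretations of "similar" change the scores.

3. **Spread first presentations of every category throughout the run.** These are the foils that supply each category's baseline. Match the gaps before replays (targets) and alternate recordings (lures) across categories, because delay affects retrieval.

4. **Score discrimination as P(similar | lure) − P(similar | foil).** The subtraction corrects for readiness to press "similar." Calculate it per listener and category, and use a repeated-measures comparison because everyone hears all categories.

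5. **Score recognition as P(old | target) − P(old | foil).** Categories can be recognized equally well yet differ in discrimination.

6. **List P(new | lure) − P(new | target) for reference only.** It connects to two-button work, but it can rank categories opposite to step 4 and must not be read as success. Expect smaller values with three buttons.

7. **Review the whole response table.** It helps explain low scores. Lures drawing extra "old" presses suggest confusion, and those drawing extra "new" presses suggest that the earlier clip was not retrieved. Targets often drawing "similar" suggest doubt.

8. **Have all clips independently rated, including foils.** Arousal can masquerade as valence. Within each category, compare corrected scores for high- and low-arousal halves matched on valence.

9. **Pilot each sound set and population.** The ambiguity of "new" carries over to listening, but the evidence on emotional rankings concerns young adults viewing pictures. Use step 7 to check how listeners handle the buttons. Two buttons remain reasonable if you need a simpler task or standard signal detection measures, provided you acknowledge that lure rejections mix both routes.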